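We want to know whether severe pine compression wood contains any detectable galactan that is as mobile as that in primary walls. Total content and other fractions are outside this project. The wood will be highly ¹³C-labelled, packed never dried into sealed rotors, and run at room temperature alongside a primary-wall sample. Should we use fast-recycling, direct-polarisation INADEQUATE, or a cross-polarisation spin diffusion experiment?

Water loss during spinning is the usual fear, but your sealed rotors cover that. More interesting is that INADEQUATE run this way selects for motion, and so underreports a polymer wherever its surroundings hold it still. Much of the galactan in compression wood is restrained and disordered. Assigning it takes spin diffusion with 30 ms mixing and subtraction of opposite-wood slices at 78.5 and 69.5 ppm.

That blind spot misleads only when the question includes the restrained chains, and yours excludes them. Galactan moving as it does in primary walls would give sharp signals, however much rigid galactan went unseen beside it. Cross polarisation would disfavour the very fraction you want.

Use direct-polarisation INADEQUATE with your normal short delay on both samples, and report whether the sharp galactan pattern appears in the wood.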